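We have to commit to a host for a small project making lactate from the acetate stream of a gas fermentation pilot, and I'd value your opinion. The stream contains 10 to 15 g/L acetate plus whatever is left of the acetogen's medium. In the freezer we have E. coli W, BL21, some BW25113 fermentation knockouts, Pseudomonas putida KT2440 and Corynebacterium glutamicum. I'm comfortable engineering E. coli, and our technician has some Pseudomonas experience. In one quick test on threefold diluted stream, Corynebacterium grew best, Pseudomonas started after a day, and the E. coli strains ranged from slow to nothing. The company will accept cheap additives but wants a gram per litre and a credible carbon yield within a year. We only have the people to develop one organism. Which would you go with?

I would go with E. coli W. Getting acetate carbon to pyruvate will take several engineering rounds, so your fluency matters most, and W generally handles acetate well. One growth test could reflect fixable medium problems, so I would make the commitment conditional on a month of checks.

1. Compare W on filtered, aerated stream at pH 7 and on clean medium, both at 3 to 4 g/L acetate, with Corynebacterium as a benchmark. Test the stream with and without ammonium, phosphate, trace elements and 1 g/L yeast extract to separate deficiency from inhibition.
2. Use acetate-adapted precultures and passage into increasing stream concentrations.
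3. If W grows reliably on at least half-strength stream, delete lactate reuptake into metabolism (dld, lldD and, if needed, ykgEFG), express a lactate dehydrogenase for the required isomer, then tune the glyoxylate shunt and malic enzyme.
4. Grow biomass first, then produce under nitrogen limitation with aeration and pH control. Anaerobic lactate recipes will not work on acetate.

If W still fails after supplementation and adaptation, choose Corynebacterium before building anything, accepting slower genetics for its tolerance. Pseudomonas offers too little advantage to justify it.

A gram per litre is plausible but ambitious. Agree on the yield target now, since the glyoxylate route caps it at 75% of carbon and real yields will be far lower. Include additive-only controls and subtract their product, since yeast extract can restore growth while little of the product comes from acetate. If your strain needs a supplement, try a single starting dose of aspartate (about 0.9 g/L) plus vitamins instead. This can help engineered W start on acetate, but the benefit for lactate is uncertain, so compare net yields.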